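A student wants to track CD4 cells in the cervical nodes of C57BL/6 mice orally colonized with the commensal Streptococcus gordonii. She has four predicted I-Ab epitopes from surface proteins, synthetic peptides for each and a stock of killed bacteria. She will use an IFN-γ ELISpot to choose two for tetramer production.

**1. Why might the usual screen, bacterial immunization followed by peptide recall, fail her?**

The response probably spreads over many epitopes, leaving too few cells per candidate to detect. Even an epitope that would make a working tetramer can score negative.

**2. What should she do instead?**

She should expand the cells with peptide, then test processing with bacteria. Each group receives one peptide subcutaneously (100 µg, with 25 µg LPS in incomplete Freund's adjuvant), while controls receive adjuvant only. On day 12, she plates 500,000 CD4 cells with 300,000 irradiated naive splenocytes. Separate wells receive peptide (25 µg/mL), titrated killed bacteria, nothing, irrelevant peptide or ConA for about 46 hours.

**3. What counts as success?**

After background subtraction, both peptide and bacterial recall must exceed the matching control-mouse responses. Peptide recall alone shows only immunogenicity. The screen has limited supporting evidence and uses cultured bacteria, so she must still enrich tetramer binders after colonization and find more CD44-high CD4 cells than in sham-treated mice, with minimal CD8 staining.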